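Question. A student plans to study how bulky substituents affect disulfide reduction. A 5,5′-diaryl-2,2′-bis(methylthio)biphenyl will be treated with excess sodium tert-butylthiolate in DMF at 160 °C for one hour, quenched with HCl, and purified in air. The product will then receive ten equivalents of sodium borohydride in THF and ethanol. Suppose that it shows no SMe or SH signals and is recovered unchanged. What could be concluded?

Model answer. The test compound comes from a highly reactive mixture, and its identity is inferred from that mixture's purpose. A preparation can make additional changes, whose effects are then mistaken for properties of the intended molecule. Proteins made in red cell precursor lysate illustrate this: the lysate can also phosphorylate them, helping them escape destruction in a later assay and so seem more stable.

Here the preparation is hot thiolate, and the apparent stability is survival in borohydride. The student might infer that bulky groups protect a disulfide, although nothing shows that a disulfide is present.

In fact, such a biaryl can lose one sulfur under these conditions and give the dibenzothiophene as its major product. The precedent is slim, but this structure would explain both missing signals and the failure to reduce. No conclusion about substituents is justified until the sulfurs are counted.

The student should obtain a high-resolution mass with soft ionization. For starting mass M, the dibenzothiophene lies at M − 62.019 and the disulfide at M − 30.047. Sulfur analysis can resolve any doubt about fragmentation. Meanwhile, a finely split signal around δ 8.6 in CDCl₃, depending on the aryl groups, would point to the bay protons of the fused ring.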